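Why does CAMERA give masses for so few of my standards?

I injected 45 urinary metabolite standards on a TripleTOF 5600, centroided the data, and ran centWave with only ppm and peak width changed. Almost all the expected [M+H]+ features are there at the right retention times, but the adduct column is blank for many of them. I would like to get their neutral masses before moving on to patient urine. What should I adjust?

Most people lower `snthresh` first, but that cannot bring back traces removed earlier. The likely culprit is `prefilter = c(3, 100)`. On your instrument, adducts and fragments often fail to reach 100 in three scans, leaving [M+H]+ alone, and CAMERA cannot solve a mass from one ion.

Find co-eluting companions in the raw spectra for a spread of standards, including early and faint ones. Then rerun with your peak widths substituted here:

`CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6, prefilter = c(0, 0), mzdiff = 0.01, noise = 0)`

Expect slower processing and perhaps double or triple the features. Accept stricter thresholds only if those companions remain, and distrust optimizers that leave the prefilter untouched.

Try `groupFWHM` both alone and followed by `groupCorr`, whose cutoff may need lowering to keep real pairs together. Verify pairs by overlaying chromatograms. For remaining blanks, inspect detection, group membership and adduct rules, keeping singletons as possible [M+H]+.

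This advice rests on limited data, so confirm that you get more correct masses than in your original run.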